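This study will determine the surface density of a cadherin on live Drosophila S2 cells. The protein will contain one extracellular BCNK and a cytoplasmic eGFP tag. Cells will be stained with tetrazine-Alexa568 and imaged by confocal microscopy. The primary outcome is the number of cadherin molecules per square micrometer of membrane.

Dye counts will be adjusted for measured labeling. At an IL-4 receptor site on HEK293T cells, the reaction decelerates sharply within two minutes, leaving about four fifths unmarked under the conditions below. Mistaking this for saturation undercounts protein, and harsher staining yields diminishing gains while risking cell health. Because laboratories obtain differing results, and insect cells lie outside that setting, we will check locally.

Pre-chilled cells will receive 1.6 µM dye on ice for five minutes, with parallel 2- and 30-minute samples and BCNK-free background controls. Molecular brightness will come from fluorescence correlation spectroscopy at imaging settings, using eGFP and 100 nM dye unquenched for 30 minutes with 500-fold excess BCNK.

For 15-40 cells, membrane count rates divided by brightness will give dye number D and eGFP number G. The labeled fraction is f = D/(G/0.8). This estimate is repeatable but has not been tested against calculated yields. A saturating, fully labeled 1:1 binder must read 100% on cadherin lacking BCNK.

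If healthy cells approach complete labeling, we will adopt the shortest adequate incubation. If not, we will standardize dose, timing, cell density and washes, and report dye density divided by f.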